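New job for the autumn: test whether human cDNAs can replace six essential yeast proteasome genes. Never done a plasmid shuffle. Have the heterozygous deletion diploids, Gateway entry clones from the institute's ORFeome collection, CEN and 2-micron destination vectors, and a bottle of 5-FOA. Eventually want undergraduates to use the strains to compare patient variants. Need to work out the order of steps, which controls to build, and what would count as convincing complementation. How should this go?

Build the shuffle strains first. Clone each yeast gene with its own promoter and terminator into a URA3 CEN plasmid, transform the matching diploid, sporulate and dissect. Keep haploids carrying the deletion and plasmid, confirm them by PCR, and check that they die on 5-FOA.

Meanwhile, sequence the entry clones, checking isoform and stop codon. Many ORFeome clones lack stops, and added tails can disrupt proteasome assembly. Recombine into LEU2 or HIS3 destination vectors, starting with CEN and a constitutive promoter such as GPD.

Transform each strain with the human construct, empty vector and the yeast ORF in the same vector. Grow three or four transformants with uracil for a day or two, then spot dilutions on 1 g/L 5-FOA and on control plates at 30 °C, allowing up to a week. Add the 5-FOA once the agar has cooled to about 55 °C.

Convincing complementation means growth throughout the spots, rather than scattered papillae, with survivors that are Ura minus and lack the yeast ORF by PCR. For failures, check expression, then try 2-micron, 25 °C or, for beta subunits, the yeast propeptide.

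For undergraduates, use CEN or integrated alleles to limit copy variation, and freeze the unshuffled strains so lethal variants remain testable. Include benign and null controls, and test at 37 °C to reveal mild defects.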